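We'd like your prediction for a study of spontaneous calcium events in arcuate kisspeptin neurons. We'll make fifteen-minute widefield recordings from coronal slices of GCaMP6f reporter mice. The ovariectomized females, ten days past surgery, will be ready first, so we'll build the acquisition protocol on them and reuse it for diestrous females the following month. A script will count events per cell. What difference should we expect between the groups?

Before predicting the biology, notice that whichever group arrives first will decide how much light the other gets. When physiological state affects a reporter's resting output, a range that is comfortable for one state can be badly placed for another. Bright samples overflow it, while dim ones yield so few photons that small changes vanish into noise.

You will be tuning on the bright group, and will naturally turn the light down. The diestrous cells may then be barely visible, and your script will miss their smaller events. You could well see an apparent increase in frequency after ovariectomy that comes entirely from detection. It would be easy to believe, since removing steroid feedback sounds as though it should make these cells busier.

In slices, however, gonadectomy can raise their resting GCaMP6f fluorescence severalfold with no rise in baseline event frequency and no evident change in indicator protein. Simply tuning on intact tissue won't help, because the brighter ovariectomized cells may then saturate the camera.

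Bring a few intact females forward and pilot both groups together, checking that the largest events stay within the camera's range. If they need different illumination, leave exposure and gain alone and match their baseline histograms with the lamp, which may need nearly full power for intact slices. Log the measured power, scale each cell's detection threshold to its own noise, and check that bleaching is comparable before you compare counts.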